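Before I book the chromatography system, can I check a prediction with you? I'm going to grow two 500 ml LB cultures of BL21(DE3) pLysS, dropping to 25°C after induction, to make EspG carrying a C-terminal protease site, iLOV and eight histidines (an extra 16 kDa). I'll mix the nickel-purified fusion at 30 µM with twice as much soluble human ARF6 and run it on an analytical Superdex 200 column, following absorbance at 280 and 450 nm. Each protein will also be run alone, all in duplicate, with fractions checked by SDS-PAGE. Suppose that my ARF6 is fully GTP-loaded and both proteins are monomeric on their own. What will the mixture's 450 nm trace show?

You should see one main 450 nm peak, eluting modestly earlier than the fusion alone, because EspG will form a 1:1 complex with ARF6-GTP.

Only the flavin in iLOV absorbs appreciably at that wavelength, so the trace follows the fusion wherever it goes. EspG is about 44 kDa, your tag brings it to about 60, and ARF6 takes it to about 80. On a 24 ml Superdex 200, I'd estimate a shift of roughly half a millilitre, depending on shape. The peak area should stay about the same for equal fusion loads.

Could the tag get in the way? It would have to cover the ARF6-binding surface or disrupt EspG's fold. A small, independently folding domain attached at the end through a protease-site linker is unlikely to do either, so that doesn't change my prediction.

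As for occupancy, your ARF6 is in the nucleotide state that EspG recognizes, and 30 µM fusion with 60 µM partner is well above a dissociation constant of roughly micromolar or tighter. Nearly all the fusion should be bound at injection, and most should stay bound as the column dilutes it.

At 280 nm you'll see the same shifted peak, followed by excess ARF6 in a peak with no matching 450 nm signal. The gel should show both proteins in the shifted fractions, with ARF6 appearing much earlier than it does alone. Go ahead and book the system.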